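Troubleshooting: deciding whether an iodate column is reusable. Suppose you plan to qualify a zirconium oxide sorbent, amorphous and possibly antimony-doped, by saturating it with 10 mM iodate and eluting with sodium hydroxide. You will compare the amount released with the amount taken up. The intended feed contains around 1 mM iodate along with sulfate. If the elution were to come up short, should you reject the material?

Shortfalls of this kind arise when the oxide is loaded from pure 10 mM iodate. About 10–20% remains despite salt washes and 0.1 M NaOH, for reasons that are unsettled. Beds loaded from 1 mM iodate with 0.1–10 mM sulfate usually release everything, although they hold much less.

Retest on fresh sorbent, matching your feed's iodate, competing ions and pH. Chloride and nitrate compete too weakly to replace sulfate. Continue loading until the effluent levels off at the feed concentration. Rinse a 0.2 g bed with about 15 mL of deionized water, then apply 0.1 M NaOH until almost nothing more emerges.

Calculate recovery as stripped ÷ (fed − loading effluent − rinse), using amounts of iodate. The denominator gives your uptake. Verify any deficit by measuring iodine on the solid.

Before each reload, wash, run 0.1 M HCl until its pH passes through unchanged, and rinse briefly. Salt or base alone restores only part of the uptake.

Complete about four cycles and judge the first separately, since fresh doped oxide can underperform even in sulfate. Accept or reject the material on these results.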